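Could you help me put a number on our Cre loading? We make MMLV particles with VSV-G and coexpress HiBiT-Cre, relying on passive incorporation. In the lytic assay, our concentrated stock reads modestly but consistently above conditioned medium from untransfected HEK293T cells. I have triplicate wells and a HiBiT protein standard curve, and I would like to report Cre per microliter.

The usual first move is to subtract the conditioned medium and interpolate what remains. That could give you a Cre concentration even if no Cre were present, because MMLV/VSV-G particles can produce lytic signal without any tag. Your medium blank contains none of those particles, and with passive loading they might explain everything you see.

Prepare three independent batches with untagged Cre alongside fresh tagged material, concentrating them all alike. Determine capsid content by p30 ELISA. On a single plate with buffer and standards, assay each batch neat, at 1:10 and at 1:100.

Subtract buffer, choose readings in the linear range, and calculate S = T − U × (Pt/Pu). Here T and U are the tagged and untagged signals, and Pt/Pu is the ratio of their p30 inputs.

Interpolate S only if it is greater than three standard deviations of the untagged batches, scaled to your tagged input. If it falls short, write that Cre was undetected above particle background. If it passes narrowly, confirm it with a Cre immunoblot.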